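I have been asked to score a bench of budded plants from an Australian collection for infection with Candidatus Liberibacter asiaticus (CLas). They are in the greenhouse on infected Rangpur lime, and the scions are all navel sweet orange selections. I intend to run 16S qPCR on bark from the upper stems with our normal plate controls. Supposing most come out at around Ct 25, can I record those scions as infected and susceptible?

The usual approach is to read positive bark as an infected scion, and its flaw is that in some plants the stem does not speak for the canopy. Several Oceanian citrus genotypes on infected Rangpur lime have positive stems while their leaves and forced regrowth stay negative and their budwood fails to transmit. With finger lime hybrids, for example, I would keep a plant that was positive only in the stem and judge it on those other tests.

The word "Australian" made me think of that, but it only tells me where the collection is from. These scions are sweet orange, in which positive stems agree with leaf infection and transmission. That agreement is what the Oceanian plants are compared against, so whatever causes their mismatch has no bearing on my bench.

I will extract 0.3 g of bark per plant and use 100 ng of DNA per reaction. Values up to Ct 34 are positive, those between 34 and 36 are suspect, and those above 36 are negative. Any scion near 25 goes into the record as infected and susceptible.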